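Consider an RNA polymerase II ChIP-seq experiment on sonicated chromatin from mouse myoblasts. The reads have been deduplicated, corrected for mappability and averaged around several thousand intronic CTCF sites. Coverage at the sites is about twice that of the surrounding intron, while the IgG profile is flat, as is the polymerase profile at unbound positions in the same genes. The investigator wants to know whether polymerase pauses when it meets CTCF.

Input chromatin alone can produce a two- to threefold bump at such sites, probably because accessible DNA is fragmented and recovered more readily. ChIP inherits this excess, which survives deduplication and mappability correction. IgG can be too sparse to show it, and unbound positions need not share it. The quantity to test is therefore ChIP reads per input read.

1. Sequence input from the same cells, with the same protocol and similar depth. Process both libraries identically, deduplicating each replicate before pooling and counting each read once, at its midpoint.
2. Pair each CTCF site with an unbound position in the same transcript, equally far from the corresponding splice site.
3. Sum reads across sites in each bin, giving test and control counts for ChIP (Ct, Cc) and input (It, Ic). Widen the bins if input is sparse, and plot all four profiles.
4. Plot Ct/It and Cc/Ic, and calculate R = (Ct/It)/(Cc/Ic).
5. Apply Fisher's exact test to [[Ct, It], [Cc, Ic]] in each bin. For a local peak, likewise compare a central window with two flanks of the same combined width.
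6. Shuffle test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 stabilizes. Tighten the threshold if it clearly exceeds 1%.
7. Confirm that polymerase enrichment at transcription start sites survives normalization.

If R is near one, report no detectable enrichment beyond input, although pausing at a few loci remains possible. If R exceeds one, check whether an input dip is responsible. Even a true excess does not establish occupancy, especially at active promoters and highly transcribed genes. Confirmation requires an independent assay or loss of signal with the same antibody in knockout or untagged cells. Because polymerase II is essential, the practical test here is a coincident sense-strand peak in GRO-seq.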